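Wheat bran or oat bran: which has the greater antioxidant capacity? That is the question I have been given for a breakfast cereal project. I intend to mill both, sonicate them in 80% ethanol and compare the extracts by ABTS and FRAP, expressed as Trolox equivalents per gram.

I would normally spin off the fines straight away. Yet there is a cloudy fruit juice in which clearing the extract first lowers both assays relative to filtering after the reaction. Bran may behave differently, so I should check.

I will split each extract and run triplicates, clearing one half before reacting and filtering the other through 0.22 μm Nylon 66 only afterwards, with matching standards and blanks. That tests whether order matters, without telling me which is accurate. If early clearing reads lower for either bran, I will react both uncleared.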